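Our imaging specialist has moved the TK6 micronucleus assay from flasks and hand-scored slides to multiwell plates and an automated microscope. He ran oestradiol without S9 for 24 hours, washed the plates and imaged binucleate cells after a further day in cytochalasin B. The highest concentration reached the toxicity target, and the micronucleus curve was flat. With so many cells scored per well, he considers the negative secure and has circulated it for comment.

Scoring more cells improves precision, but the microscope cannot find micronuclei that have not formed. Oestradiol slows cycling and can test negative after 24 hours despite adequate toxicity and recovery, possibly because too few cells divide while it is present.

He should add a plate exposed for 48 hours, wash it, apply 4.5 µg/mL cytochalasin B for 23 hours and fix at hour 71. Plates exposed for 4 and 23 hours should run alongside, each with identical recovery and its own controls. Closely spaced concentrations up to about 75 µM suit the longer exposures. The top one should roughly halve population doublings in wells without cytochalasin B, and all wells must stay under a million cells/mL.

A significant, concentration-related increase above historical limits at acceptable toxicity counts even if only the last plate shows it. A negative needs all three to be valid and negative. Evidence for this timing is narrow, so he should compare the schedules in three independent runs and report each duration.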